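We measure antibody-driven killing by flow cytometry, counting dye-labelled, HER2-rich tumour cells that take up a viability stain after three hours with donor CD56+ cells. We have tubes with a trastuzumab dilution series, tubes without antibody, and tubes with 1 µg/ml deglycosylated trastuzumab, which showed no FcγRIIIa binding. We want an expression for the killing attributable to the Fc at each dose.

Subtracting the deglycosylated tube could erase about 40% of the high-dose effect and turn low doses negative. To see why, write the percentage killed at concentration c as

P(c) = B + f(c) for the parent,

D(c) = B + g(c) for the deglycosylated antibody,

where B is death with effectors but no antibody. Then P − D = f − g, which equals f only if g is zero.

Negative binding or NK92 results cannot establish that, because primary cells can respond to roughly a hundredth of the antibody NK92 cells need. If the parent acts near 1 ng/ml, a curve shifted about 200-fold rises well before 1 µg/ml. There, g may approach 0.4f, leaving P − D near 0.6f.

So titrate both antibodies tenfold from 0.0001 to 1,000 ng/ml within each donor, and report P − B and D − B. If D has no plateau, give its top-dose killing and concentration shift at equal killing. Test Fc dependence with F(ab')2 fragments or CD16 blockade. These sizes rest on one antibody and target line, so measure your own.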